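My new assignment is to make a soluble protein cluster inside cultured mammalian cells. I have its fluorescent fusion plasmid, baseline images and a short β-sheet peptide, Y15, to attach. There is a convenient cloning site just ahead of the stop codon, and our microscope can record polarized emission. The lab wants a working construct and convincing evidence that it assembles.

That convenient site would leave Y15 at the extreme C-terminus, where it can assemble weakly. This choice could sink the whole job, so my default will be start, Y15, short glycine linker, protein, stop. If the protein needs its N-terminus free, I'll use start, protein, linker, Y15, HA, stop. I must mark HA as necessary on the map so nobody trims it away.

The rule has little evidence behind it and no known mechanism, and it may not extend to other tails or tag classes. I'll make the tail-free version too and compare all three at equal expression.

Could I shorten the tag? Shorter versions need high expression or stay diffuse, so all fifteen residues remain.

Next I need to think about the cargo, because visible puncta appear to depend on its own oligomerization. Superfolder GFP probably manages through weak dimerization, though its granules are mostly nuclear and I'd add a nuclear export signal for cytosolic work. For dependable granules, I'll co-express a tagged tetrameric scaffold with my tagged monomer.

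My negative controls will be untagged protein and a tag disrupted by a central proline. After subtracting untransfected-cell background from the parallel and perpendicular channels, I'll calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. Energy transfer between neighbors should bring a working superfolder GFP fusion to about half the control value.

If cells look uniform but r is low, I probably have clusters too small to see. If r hasn't moved either, I'll revisit position and expression first. Then I'll spin lysates, looking for a substantial pelleted share while the controls stay mostly soluble.

I should also warn the lab that these assemblies are solid-like and barely recover from bleaching. They won't serve as reversible reporters or liquid condensate models.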